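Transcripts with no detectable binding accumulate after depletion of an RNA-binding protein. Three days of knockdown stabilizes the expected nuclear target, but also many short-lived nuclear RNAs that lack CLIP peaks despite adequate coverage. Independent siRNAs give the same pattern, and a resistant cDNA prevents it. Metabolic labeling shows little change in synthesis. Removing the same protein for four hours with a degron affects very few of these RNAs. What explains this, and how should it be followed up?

The likeliest explanation is an indirect loss of nuclear RNA decay capacity. The rescue argues against off-target effects, while the delay and absent binding argue against direct regulation.

1. The protein may maintain levels of a decay factor, as SRSF3 appears to for NEXT in HeLa cells. Blot for MTR4, RBM7, ZCCHC8, ZFC3H1 and EXOSC3 against diluted control lysate, since protein can fall while mRNA looks normal. Check exosome, NEXT and PAXT mRNAs for altered splicing or abundance. Restore what is lost to test for rescue of the unbound RNAs, then blot again, because one subunit may not bring back its partners.
2. Accumulating direct targets may saturate or sequester the machinery. Test whether removing the main target with a gapmer restores decay, and look for MTR4 or ZFC3H1 foci.
3. Four hours may leave enough protein to function. Confirm that the degron removes the protein and stabilizes the expected target. If that target responds only after decay factors fall, its stabilization may be indirect too.

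Start with a degron time course at 4, 12, 24, 48 and 72 hours, measuring PROMPTs alongside these candidates to see what changes first.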